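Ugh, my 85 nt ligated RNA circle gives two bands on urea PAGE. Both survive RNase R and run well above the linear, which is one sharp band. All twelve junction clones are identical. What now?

My bet is that the lower band is your 85 nt circle and the upper is a 170 nt dimer circle. Both resist RNase R, and a head-to-tail dimer has two copies of the same junction, so your clones can't distinguish them. Less likely are two incompletely denatured folds of one circle, or a linear dimer too structured for RNase R.

I'd sort them out in this order:

1. Cut out and elute each band, heat at 95°C for three minutes in at least 90% formamide with EDTA, and rerun on a gel at about 50°C. If they merge or each regenerates the pair, they're conformers, and you only need harsher denaturation.

2. If they stay distinct, nick each gently in 50 mM sodium carbonate buffer, pH 9.2, at 90°C, sampling at about 0.5, 2 and 5 minutes. Run these beside your linear RNA and an RNA ladder. A monomer circle opens to a sharp 85 nt band and a dimer circle to 170 nt, while a linear dimer just smears downward. Check the first gel too, since nicking during elution may already have given you the answer.

3. If that's ambiguous, compare 6% and 10% gels. Circles shift in apparent size against the linear ladder, whereas a linear dimer stays near 170 nt.

Avoid complete RNase H digestion as the test, because the oligo directs cutting in both repeats and either circle gives roughly 85 nt.

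For either kind of dimer, ligate about tenfold more dilute, aiming for 0.2 to 1 µM RNA. Heat and refold after diluting, before adding magnesium, and leave out PEG, which favors joining between molecules. If you use a splint, keep it near equimolar and anneal it dilute too. Should the dimer persist, feed the RNA into the reaction in small portions.

If you already have enough of the confirmed monomer, just gel purify it and carry on, saving the other band as a marker.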